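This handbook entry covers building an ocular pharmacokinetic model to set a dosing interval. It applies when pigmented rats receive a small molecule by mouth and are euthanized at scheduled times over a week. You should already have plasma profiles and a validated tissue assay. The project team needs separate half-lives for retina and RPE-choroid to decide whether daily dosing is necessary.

The usual instinct is to freeze the eyes, dissect them later and fit the curves. That leaves pigment on the retina, and melanin can hold drug long after the retina has cleared it. Readings are too high by the factor 1 + f(R − 1), where f is the mass fraction of stray RPE-choroid and R is its concentration divided by the retina's. As R climbs over time, the apparent retinal half-life drifts toward that of the pigment.

1. Test extraction beforehand, because bound drug resists neutral solvents. Mix 1 µM compound with 1 mg/mL melanin for two hours, centrifuge, and extract the pellet. Adding 100 mM ammonium hydroxide to 4:1 ethanol:water can help.
2. Collect fluids before enucleation to avoid collapsing the globe. Freeze about 10 µL of aqueous (30G syringe) and 6 µL of vitreous (glass capillary, through a 20G hole 2 mm behind the limbus).
3. Place the trimmed eye in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature. This is the decisive step, since firm retina detaches more cleanly. Set a timer, as underfixed tissue stays soft and overfixed tissue crumbles.
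4. Blot, cut away the anterior segment and lens, quarter the cup, and remove leftover vitreous. Detach the retina at the optic nerve and ora serrata. Remove specks and discard dirty pieces, because 1% carryover doubles the reading at R = 100.
5. Strip RPE-choroid from sclera, leaving out ciliary remnants, which also bind drug. Weigh and extract each layer.
6. Verify separation on sections, since absorbance cannot detect much below 1% carryover.
7. Validate each drug and strain, because evidence for low loss is sparse and albino tissue may read up to half low. Compute 100 × fixed/fresh concentration in paired eyes, pooling the posterior layers because fresh ones divide poorly. Left-right fluid differences indicate noise.
8. Fit the half-lives, noting that pooled recovery cannot rule out retinal loss or redistribution.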